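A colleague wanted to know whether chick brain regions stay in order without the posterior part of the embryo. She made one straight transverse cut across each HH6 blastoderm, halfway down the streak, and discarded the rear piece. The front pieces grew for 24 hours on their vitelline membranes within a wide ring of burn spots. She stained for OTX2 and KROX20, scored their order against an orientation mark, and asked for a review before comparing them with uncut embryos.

A hasty review would wrongly reject these cultures because the ring was wide, and would demand a repeat with the midline pressed shut.

That concern belongs to explants whose node and streak have been cut out lengthwise. Such surgery leaves a slot between the two halves of the neural plate. Under loose confinement, they can fold independently, collide and protrude backwards into it, carrying OTX2 behind KROX20. Those explants need their edges pushed together and a close barrier all around.

Her cut, however, ran across the streak well behind the node. The brain-forming plate remained one continuous sheet, with the node and axial mesendoderm in place. There were no separated halves to rejoin and no midline slot for them to enter.

She should go ahead with her scoring. She can read order against the orientation mark, list specimens missing either signal separately, and compare with stage-matched uncut embryos cultured alike. OTX2 lying anterior to KROX20 can be taken at face value. Her conclusion will concern the discarded posterior tissue, since every explant kept its node.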